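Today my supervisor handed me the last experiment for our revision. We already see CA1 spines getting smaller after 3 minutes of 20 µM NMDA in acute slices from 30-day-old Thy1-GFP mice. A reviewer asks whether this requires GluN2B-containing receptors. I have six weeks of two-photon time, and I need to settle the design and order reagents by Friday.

My reflex is to order Ro 25-6981, but what would it test? It binds the amino-terminal domain and cuts ion flow, which these spines do not need in order to shrink. They need agonist to bind GluN2B. I could halve the current, see full shrinkage and send the reviewer a false negative.

I will order conantokin-G to compete at the glutamate site. Slices get 2 µM, or vehicle, from 40 minutes before baseline until imaging ends. I will track about 15 spines at 4-minute intervals, for half an hour before NMDA and an hour afterward.

My measure will be integrated fluorescence, corrected for background and overall brightness, over its baseline mean. Fitted baseline drift above 7% disqualifies a run. I will budget nine mice per condition and compare their 50–60-minute averages, expecting the peptide to remove roughly three-quarters of the shrinkage if GluN2B is needed.

Our reply must say "GluN2B-containing," since mixed GluN2A/GluN2B receptors are inhibited too, and acknowledge that a knockout would be firmer evidence.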